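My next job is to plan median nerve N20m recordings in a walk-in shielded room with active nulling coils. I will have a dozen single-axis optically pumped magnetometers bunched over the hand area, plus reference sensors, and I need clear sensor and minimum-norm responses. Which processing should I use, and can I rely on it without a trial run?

My channels will mix brain fields with residual interference. I can rely on first-order homogeneous field correction to subtract anything uniform-looking from both, so amplitude alone won't judge it. In small passive cylinders, it roughly halves such a cluster's N20m yet generally improves sensor and source signal-to-noise ratio (SNR). In my room, that benefit needs testing.

After reference regression, I'll analyse the same data with and without it, calculating SNR = |peak mean − baseline mean| / baseline standard deviation. I'll keep it, shrinkage included, if SNR generally climbs and peaks somewhere anatomically sensible.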